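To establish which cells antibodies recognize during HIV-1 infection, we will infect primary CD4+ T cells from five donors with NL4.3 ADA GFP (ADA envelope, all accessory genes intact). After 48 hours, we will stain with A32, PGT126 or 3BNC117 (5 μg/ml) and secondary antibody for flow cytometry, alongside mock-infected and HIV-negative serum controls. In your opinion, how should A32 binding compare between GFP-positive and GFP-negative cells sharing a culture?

The decisive detail is that this virus retains Nef and Vpu. A32 recognizes a gp120 epitope that is buried in the closed Env trimer and exposed by CD4 binding. Because Nef and Vpu remove CD4 from productively infected cells, their Env stays largely closed, however abundant it is. Neighbouring cells keep their CD4 and capture shed gp120, displaying it in the form that A32 recognizes.

A32 should therefore bind GFP-negative cells more strongly than GFP-positive cells, which should lie near background. Some GFP-negative cells will be in early infection, but they should be too few to account for a shift of the whole population. The size of that shift will vary with the fraction infected and the amount of gp120 shed.

The controls suit the question. Mock cultures establish whether bystander staining depends on virus exposure. PGT126 and 3BNC117 recognize closed trimers and should preferentially stain GFP-positive cells, confirming that weak A32 binding there reflects a hidden epitope. Compare mock-corrected fluorescence between the two gates within each donor.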